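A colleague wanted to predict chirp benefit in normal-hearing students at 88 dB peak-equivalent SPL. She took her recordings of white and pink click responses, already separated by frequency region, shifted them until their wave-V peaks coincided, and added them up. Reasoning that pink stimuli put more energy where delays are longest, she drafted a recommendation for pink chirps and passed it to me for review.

Shifting preserves each band's size, but loud chirps shrink basal responses, probably by staggering on- and off-frequency drive. Pink spectra enlarge this loss without raising the percentage apical gain, so expect white to benefit more, even for wave V. The evidence is limited, so she should check directly. Record clicks and chirps matched in spectrum and energy, in quiet and in matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract successive responses, align within bands, and compute 100 × (chirp − click)/click from integrated absolute amplitudes. Negative basal values reveal what her prediction omits.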